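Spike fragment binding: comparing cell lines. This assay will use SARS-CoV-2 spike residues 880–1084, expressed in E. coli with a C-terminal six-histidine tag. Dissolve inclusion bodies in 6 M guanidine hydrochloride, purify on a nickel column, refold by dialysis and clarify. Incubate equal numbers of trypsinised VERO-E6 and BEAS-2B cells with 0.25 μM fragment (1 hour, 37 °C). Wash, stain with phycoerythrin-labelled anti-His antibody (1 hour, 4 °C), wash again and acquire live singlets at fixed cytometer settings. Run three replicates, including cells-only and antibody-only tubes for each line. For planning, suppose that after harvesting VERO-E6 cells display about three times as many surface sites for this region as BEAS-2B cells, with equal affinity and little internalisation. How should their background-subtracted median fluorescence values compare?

I start from the fact that bound fragment equals the number of sites multiplied by their occupancy. With equal affinity and the same free concentration, occupancy is the same on both lines, whether or not 0.25 μM is saturating. The threefold difference is specified after harvesting, so trypsin damage is already accounted for, and little internalisation means that the tag stays available to the antibody. Losses during washing should also be proportionally similar.

Could the cells deplete the fragment enough to compress the difference? Taking an illustrative 100 μl, I get about 1.5 × 10¹³ molecules. Even a million cells with a million sites each could remove only about 7%, so I can set that aside.

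My more serious thought is that a fragment refolded from inclusion bodies may contain sticky soluble aggregates. Antibody-only tubes correct for each line's autofluorescence and antibody binding, but not for nonspecific attachment of the fragment. If that added the same signal to both lines, it would have to equal the entire specific BEAS-2B signal to pull the ratio from three down to two. At a fifth of that signal, the ratio would still be about 2.7. With clarified protein at a modest concentration, washing and a live-singlet gate, I see no particular reason to expect it to dominate. An unrelated His-tagged protein prepared the same way would help gauge it.

I therefore expect VERO-E6 to give roughly three times the background-subtracted median fluorescence of BEAS-2B, perhaps slightly less. I would subtract each line's own antibody-only median on a linear scale, making sure that BEAS-2B is clearly above background and VERO-E6 is within the detector's range. The ratio then reflects accessible sites per harvested cell, with no correction for cell size needed.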